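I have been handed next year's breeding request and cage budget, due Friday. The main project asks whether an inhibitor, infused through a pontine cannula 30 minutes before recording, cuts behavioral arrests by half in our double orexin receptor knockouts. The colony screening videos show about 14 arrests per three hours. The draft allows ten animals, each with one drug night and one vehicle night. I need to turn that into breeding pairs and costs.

My budget depends on the vehicle count, and those videos show unoperated animals. They would serve for intraperitoneal dosing, but a pontine implant with a recent infusion may leave only 5%, or 0.7 arrests. For 80% power at the two-sided 5% level, a halving then needs 7.85 × (1/0.7 + 1/0.35) / (ln 0.5)², about 70 mice. Ten could reveal only a large increase.

Since that 5% rests on little evidence, I will request a pilot to measure the vehicle rate and try raising it. The main breeding order must follow that measurement.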